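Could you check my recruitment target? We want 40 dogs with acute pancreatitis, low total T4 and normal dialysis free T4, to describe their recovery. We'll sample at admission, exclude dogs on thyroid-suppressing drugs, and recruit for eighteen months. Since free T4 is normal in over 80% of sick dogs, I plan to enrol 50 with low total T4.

Medication would be the usual concern, but your exclusions cover that. I'm more troubled that you're applying a whole population's rate to a selected part of it. When selection removes the members most likely to pass a test, the pass rate falls. Your 80% includes dogs with normal total T4, whose free T4 is almost always normal, so 50 recruits could leave you well short.

Among sick euthyroid dogs with low total T4, allow for 41% to 97% having normal free T4. That means enrolling roughly 42 to 98 to expect 40. Laboratories disagree for reasons not established, and measurement conditions can matter greatly, so your target may yet suffice. Ask your laboratory for its figure in this subgroup, with its current kit, and budget for about 100 until you have it.

Don't write off the dogs with low free T4 as hypothyroid, either. Schedule a retest after recovery, two to four weeks after discharge.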